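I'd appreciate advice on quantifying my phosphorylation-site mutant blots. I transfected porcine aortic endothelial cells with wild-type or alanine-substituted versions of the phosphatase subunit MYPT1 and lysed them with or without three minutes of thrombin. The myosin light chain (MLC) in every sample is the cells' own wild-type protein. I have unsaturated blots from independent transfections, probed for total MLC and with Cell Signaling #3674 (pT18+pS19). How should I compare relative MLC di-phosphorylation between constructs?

Most people would divide the #3674 signal by total MLC and compare conditions, and that is right here.

The antibody misleads when MLC itself carries the S19A substitution, because on blots it detects that mutant phosphorylated at T18 alone. Your substitutions are in MYPT1, and your MLC is native. In these cells, native mono-phosphorylated MLC mostly carries pS19, and the antibody reports the di-phosphorylated form. You can proceed with your existing blots.

1. Subtract local background from each band, and confirm that your loading falls within the linear range.
2. Divide each #3674 density by the total-MLC density for the same sample.
3. Express that ratio relative to a common reference on each blot, such as stimulated cells expressing wild-type MYPT1.
4. Confirm that the MYPT1 constructs are expressed at similar levels.
5. Compare constructs with independent transfections as the replicates, showing resting and stimulated values.

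Report the outcome as a fold change in di-phosphorylated MLC. This relative comparison needs no additional gel system or panel of MLC mutants.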